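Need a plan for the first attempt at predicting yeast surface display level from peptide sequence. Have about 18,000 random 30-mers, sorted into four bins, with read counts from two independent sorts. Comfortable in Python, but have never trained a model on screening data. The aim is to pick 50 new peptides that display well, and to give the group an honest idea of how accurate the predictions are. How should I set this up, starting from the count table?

Start with ridge regression on a simple display score, and judge it on sequences it has never seen.

- Convert reads to estimated cells by dividing by each bin's total reads and multiplying by its fraction of the sorted population. Score each peptide by its weighted mean bin, or use log bin fluorescence if you have it.
- Require roughly 50 reads per sort, and set aside stop codons and frameshifts as negative controls. Correlate the two sorts to see how much noise limits prediction, then average them.
- Cluster similar sequences and lock away 20% of clusters for testing, since near duplicates inflate accuracy. Tune by grouped five-fold cross-validation on the rest.
- Use amino acid composition, charge, hydrophobicity, longest hydrophobic stretch and glycosylation motifs as features in scikit-learn. Try gradient boosting next, and a small convolutional network only if order seems to matter.
- Evaluate the test set once. Report Spearman correlation with a bootstrap interval, alongside replicate agreement and the fraction of your top 5% of predictions that really display well.

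For the 50, score about 100,000 new sequences drawn from the same library design and choose diverse high scorers, since heavily optimised sequences tend to exploit model errors. Measure them individually by flow cytometry beside about ten random peptides and a few known good displayers. That comparison gives the group the most honest hit rate.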